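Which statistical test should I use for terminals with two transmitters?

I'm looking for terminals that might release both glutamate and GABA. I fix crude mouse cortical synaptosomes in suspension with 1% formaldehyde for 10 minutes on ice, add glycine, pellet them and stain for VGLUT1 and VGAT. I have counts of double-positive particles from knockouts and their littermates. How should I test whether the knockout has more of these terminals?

Double-positive spots can arise when separate terminals stick together, and formaldehyde causes this even with your quick, cold, quenched treatment. Before testing genotypes, repeat the preparation using 2–2.5 mM EGS, or ethylene glycol bis(succinimidyl succinate), in PBS for 10 minutes. Quench with glycine, then let the negatively charged terminals bind positively charged polylysine glass unaided by spinning or crosslinking.

Unfixed terminals aggregate too, so cut down pelleting and waiting. Because VGLUT1/VGAT overlap is your question, it cannot be your control. For each genotype, combine separately dyed aliquots before processing. Two-color particles suggest aggregates.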